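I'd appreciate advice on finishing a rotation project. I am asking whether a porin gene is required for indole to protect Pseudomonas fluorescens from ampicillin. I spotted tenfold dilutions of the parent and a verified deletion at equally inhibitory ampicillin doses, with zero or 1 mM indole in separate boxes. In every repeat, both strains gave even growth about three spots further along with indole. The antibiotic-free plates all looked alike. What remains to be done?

Those extra spots appear when indole lets more cells form colonies on ampicillin. A mutation can move the effective indole concentration, which makes a dose series necessary when a mutant seems unprotected. Your deletion is reproducibly protected at 1 mM, so your existing comparison answers the question.

Divide each ampicillin count by its matching antibiotic-free count, and report the log10 increase in that fraction with indole, along with the variation between repeats. Then conclude that the porin is not required under these conditions. You need no further concentrations.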